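Most divalent, arylazopyrazole-linked molecular tweezers that bind lysine stick to glutathione Sepharose. This makes their GST pull-downs uninterpretable, so do not discard a compound on that evidence. Your best bet is fluorescence anisotropy in solution, which is workable, though not shown to predict full-length protein inhibition better.

Compounds that give no usable pull-down result can weaken peptide binding in solution roughly tenfold or more. Resin binding is the likely reason the assays disagree. This is not a like-for-like comparison, because the target, concentrations and readout also differ, and a dilute peptide may simply be easier to block than concentrated full-length protein.

Anyone relying on a pull-down needs to incubate bait-free beads and prey with solvent or each compound at assay concentration, then wash. Persistent yellow colour or compound-dependent prey retention disqualifies the assay for that compound.

Measure inhibition in solution as follows.

1. Prepare 50 nM Cy5-labelled peptide spanning the target motif in PBS at 25 °C.

2. Titrate the partner protein to saturation to obtain the uninhibited dissociation constant, KD. Include solvent and free-dye controls.

3. Preincubate fresh peptide with 20 µM compound, irradiated at 520 nm for the E isomer or 365 nm for Z. Add compound before partner, since bench experience is that tweezers fail to displace a tight, preformed complex. Keep timing constant.

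4. Titrate in partner from a stock containing the same peptide and compound concentrations. Record total intensity too, because tweezers quench the labelled peptide, and quenching alone does not demonstrate competition.

5. Fit r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F), where S = F + x + KD. Here r0 and rmax are the free and saturated anisotropies, F is total peptide, and x is total partner.

6. Divide each apparent KD by the uninhibited KD. Before ranking, check saturation and confidence intervals, since incomplete curves can give imprecise values despite a high R². Treat unresolved compounds as tied, and try the largest reproducible shift first.

This holds in vitro for arylazopyrazole-linked tweezers with Importin α and Taspase 1, using the latter's isolated loop for anisotropy. Check before relying on it with other proteins, linkers or resins. Azobenzene-linked analogues can aggregate protein in pull-down buffer. A peptide may miss isomer effects that depend on the whole protein, and preventing binding does not establish activity in cells. Pull-downs remain appropriate for compounds that pass the bead control without causing aggregation.

By default, screen by anisotropy with the compound added first, and confirm hits on full-length protein without resin.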